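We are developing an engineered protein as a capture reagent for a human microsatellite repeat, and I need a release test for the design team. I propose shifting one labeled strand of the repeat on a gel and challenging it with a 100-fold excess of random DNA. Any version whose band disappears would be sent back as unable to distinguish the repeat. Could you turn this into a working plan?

I would use that gel to confirm DNA binding and judge discrimination from affinities. Enough of a weak competitor can displace a tighter ligand, and one probe tells you nothing about the opposite strand. Your rule would reject the telomere-binding protein U94 of human herpesvirus 6B. When measured directly in vitro, under different conditions, it binds one repeat strand roughly 100-fold better than the other and leaves a scrambled strand without detectable binding. Your designs may behave differently, so measure them.

Make six DNAs: each repeat strand, their duplex, and a scramble of each with unchanged length and composition. In your intended capture buffer, titrate each design against all six, using careful gel titrations or surface plasmon resonance. Include any tag by itself. Choose concentrations on both sides of half-maximal binding, and fit the equilibrium signal to S = Smax × P/(Kd + P), where P is free protein concentration.

Divide each scramble's apparent Kd by that of its repeat counterpart, treating the ratio as a minimum if the scramble shows no binding. Release designs on the ratio for the DNA form you intend to capture.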